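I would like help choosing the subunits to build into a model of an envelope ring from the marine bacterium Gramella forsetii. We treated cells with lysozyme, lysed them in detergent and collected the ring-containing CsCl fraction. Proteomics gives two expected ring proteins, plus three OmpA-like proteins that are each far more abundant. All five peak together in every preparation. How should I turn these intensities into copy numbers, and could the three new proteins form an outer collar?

Lists like yours arise because a gradient collects all particles of similar density, whether or not they touch one another. Lysozyme added to intact cells can apparently leave peptidoglycan fragments, each bearing many OmpA-like proteins. These would pellet and band beside your rings every time. Your intensities may thus describe a mixture, and converting them to copy numbers could create a collar that does not exist.

Before modelling, remake the sample with the wall digested after extraction.

Start with 45 minutes on ice in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂, 1% dodecyl maltoside (DDM), nuclease and protease inhibitors. Discard what sediments at 10,000 × g (25 minutes, 4 °C), and keep what then sediments at 140,000 × g (40 minutes, 12 °C).

The decisive treatment is to incubate this second pellet for 15 minutes at 37 °C, resuspended in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, inhibitors and 0.5 mg/mL lysozyme. Ultracentrifuge it again and retain both portions for analysis.

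Transfer the new pellet into 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA, with 30% (w/v) CsCl. Band it at 215,000 × g for 17 hours in a small swinging-bucket rotor. Wash out the caesium by diluting fractions in buffer with 500 mM NaCl and 0.5% DDM, pelleting and resuspending.

Then repeat the proteomics and imaging. If the three proteins move to the supernatant while the rings look unchanged, omit them from the core model. Any that remain are candidates requiring further evidence. Estimate ratios only from the cleaned material, remembering that loose partners can be lost and that DDM can permit artificial ring stacking.

The benefit has been seen only qualitatively in one species, so carry part of the same harvest through your current procedure as a control.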